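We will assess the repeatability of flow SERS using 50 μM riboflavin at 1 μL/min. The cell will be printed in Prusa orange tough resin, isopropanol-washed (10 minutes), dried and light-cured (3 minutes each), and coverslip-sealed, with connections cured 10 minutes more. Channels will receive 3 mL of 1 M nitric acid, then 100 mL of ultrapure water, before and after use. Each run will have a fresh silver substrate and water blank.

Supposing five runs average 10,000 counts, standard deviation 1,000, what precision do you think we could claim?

For this precision figure to mislead despite clean blanks, something would have to alter the riboflavin signal without showing up in water. The acid wash is a reasonable place to look, since nitric acid could attack the resin and release dye or other compounds, or linger and etch the silver.

However, 1 M nitric acid in a brief room-temperature flush is mild treatment for washed, cured resin, and the following 100 mL of water is over thirty times the acid volume and very many channel volumes. Leachate would need to contribute hundreds to thousands of counts at your analytical band to matter, and a water blank on that run's silver at the same flow would reveal it. A contaminant that silently suppressed enhancement could escape the blank, but little should survive that rinse. Cumulative damage would tend to show as leaks or a trend with run order. I would not expect the cleaning to change your answer.

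The blank also cannot see what happens to riboflavin itself, which adsorbs over time and is light-sensitive. At 1 μL/min, even 10 μL of dead volume takes ten minutes to displace, so readings taken at different stages of filling could differ. With consistent timing and illumination, these effects mostly set the mean signal, and the remaining variation properly belongs in the method's repeatability.

You could claim a run-to-run relative standard deviation of 10% for 50 μM riboflavin at 1 μL/min, from five runs with a fresh silver substrate each time. That includes substrate, cleaning and measurement variation, and is respectable for SERS. Report it as 10,000 ± 1,000 counts (mean ± SD), naming the band and acquisition settings. With five runs, the 95% interval on the true relative deviation is roughly 6 to 29%, so “about 10%” is the right wording. It describes signal repeatability, and converting it to concentration precision would require a calibration curve.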